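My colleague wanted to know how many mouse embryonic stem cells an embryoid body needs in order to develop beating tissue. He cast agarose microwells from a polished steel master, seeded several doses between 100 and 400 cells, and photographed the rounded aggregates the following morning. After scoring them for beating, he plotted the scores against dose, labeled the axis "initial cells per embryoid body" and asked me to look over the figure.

The axis claims more than he measured. Separating agarose from a master, however well polished, can leave damaged walls where cells lodge without adhering. As many as half may be held back, mostly for days, while the others round up normally. Each dose is therefore a ceiling, and his apparent cell requirement could be up to about double the real one. Evidence for the size of this loss is limited and may not carry over to stem cells, so he should not simply rescale the axis.

I recommended relabeling it "cells seeded per well" and noting that incorporation was unmeasured. On repeating the experiment, he should establish delivery from about ten dispenses of stirred cells. The essential addition is to image the whole wall, top to bottom, in several wells per casting batch at a stated starting time. Subtracting cells outside the aggregate from those delivered gives the number he wants, and early nuclear counts can confirm it. The revised figure should show both seeded and measured values, with standard deviation, wells examined and timing.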